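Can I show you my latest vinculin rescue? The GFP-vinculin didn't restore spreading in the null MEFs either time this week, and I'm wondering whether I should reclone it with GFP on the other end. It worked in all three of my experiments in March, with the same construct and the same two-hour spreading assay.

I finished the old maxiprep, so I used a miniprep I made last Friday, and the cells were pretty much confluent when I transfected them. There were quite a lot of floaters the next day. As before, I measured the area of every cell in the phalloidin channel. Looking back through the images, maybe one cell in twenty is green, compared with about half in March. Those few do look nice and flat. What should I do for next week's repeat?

Keep the construct and fix the transfection. It rescued three times in March, and your few green cells still look flat. With only one cell in twenty expressing, averaging every cell mostly measures nulls, which would hide even a perfect rescue. You can check today by setting a GFP threshold on untransfected cells and comparing the areas of green and non-green cells in this week's images. Run the March images the same way.

The confluent cells and the miniprep are both good suspects. Confluent MEFs transfect poorly, and miniprep DNA can carry enough endotoxin to lower efficiency and kill cells, which would fit the floaters. Make an endotoxin-free midi or maxi, and verify it by digest or whole-plasmid sequencing. Split healthy, low-passage cells the day before so that they're about 60 to 70% confluent at transfection, and use your March amounts of DNA and reagent. If you're using a lipid reagent, changing the medium after four to six hours helps with toxicity. One extra well with the miniprep at the same density will tell you whether the DNA was to blame.

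Look at GFP the next day before committing to the assay. If you're back near half green with few floaters, run the two-hour spreading as before, with a GFP-only control. Decide on the GFP threshold beforehand, outline cells in the phalloidin channel, and measure at least 50 green cells per condition, leaving out any with bright aggregates. Check that the GFP-vinculin is in focal adhesions, too.

If efficiency stays low even with the control plasmid, try fresh reagent, test for mycoplasma and thaw a new vial. Electroporation is a good fallback for stubborn MEFs.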